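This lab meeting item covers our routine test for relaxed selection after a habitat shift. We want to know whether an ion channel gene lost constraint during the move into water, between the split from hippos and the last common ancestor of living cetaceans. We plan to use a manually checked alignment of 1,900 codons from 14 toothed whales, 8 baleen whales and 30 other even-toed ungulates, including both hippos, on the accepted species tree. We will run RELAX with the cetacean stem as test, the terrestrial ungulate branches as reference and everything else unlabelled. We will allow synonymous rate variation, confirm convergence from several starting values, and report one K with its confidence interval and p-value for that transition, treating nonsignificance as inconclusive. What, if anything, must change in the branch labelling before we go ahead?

Does the test branch match the question? The interval between the split from hippos and the last common ancestor of living cetaceans is exactly the cetacean stem, so it does.

Is one branch too little to test? I will assume 0.03 synonymous substitutions per site on the stem and a background dN/dS of 0.1. With roughly three quarters of sites nonsynonymous, I get 1,900 × 3 × 0.75 × 0.03 × 0.1, or about 13 amino acid changes. Doubling dN/dS would add another 13 against counting noise of √13, about 3.6, which could be detectable. With a threefold lower rate, I would be comparing about four changes with nine, which probably would not be. That leaves power unsettled, but the plan already reports an interval and treats nonsignificance as inconclusive.

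Would I gain by adding the crown cetacean branches? I would gain substitutions, but K would then mostly describe evolution after the transition. A tighter estimate for the wrong period is no improvement. The 22 whales already help by constraining the sequence at the end of the stem, while the hippos help to locate its start.

Could the semiaquatic hippos contaminate the reference? Only terrestrial branches are designated as reference, which leaves both hippos and their shared ancestral branch unlabelled. RELAX fits unlabelled branches separately, so neither they nor the crown cetaceans enter the contrast directly.

Could something else mislead me? Alignment error, synonymous rate variation and unstable optimization are all addressed. A burst of adaptation mixed with relaxation on the same stem could blur K, but no relabelling of these taxa would separate those episodes.

So what must change? Nothing must change, and I would run it as labelled. I am confident that it tests the intended interval, though I expect a fairly wide confidence interval on K from a single branch.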